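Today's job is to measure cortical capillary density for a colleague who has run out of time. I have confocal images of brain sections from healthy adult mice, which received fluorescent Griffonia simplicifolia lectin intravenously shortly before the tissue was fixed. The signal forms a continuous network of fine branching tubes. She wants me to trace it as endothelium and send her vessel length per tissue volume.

These are intact mouse vessels labeled from the lumen, a standard use of this lectin. I would suspect smooth muscle labeling in rat brain arterioles dissociated with Liberase TM and trypsin, though reports there conflict and I'd check with a CD31 co-stain. Nothing here came from a rat or was digested, so I'll read the signal as endothelium. I'll apply a consistent threshold, exclude larger vessels, skeletonize the network and divide its length by the imaged volume. She will get one average per mouse.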